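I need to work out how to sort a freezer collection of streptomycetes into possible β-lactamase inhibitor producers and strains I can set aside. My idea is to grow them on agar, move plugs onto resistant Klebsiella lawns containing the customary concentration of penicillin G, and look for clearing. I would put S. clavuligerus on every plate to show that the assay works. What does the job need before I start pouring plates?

My only control is a clavulanic acid producer that shows up readily at the customary 6 µg/mL. It cannot vouch for every other producer. S. pratensis from soy agar inhibits β-lactamase but clears this lawn mainly at 60 µg/mL, so I could shelve a strain like that with a perfect control beside it.

I don't know whether my freezer holds such a strain, so I need matched plates at 0, 6 and 60 µg/mL, all receiving plugs from the same culture. I also need unbroken growth at 60 and no clearing around sterile plugs.

The plate without penicillin will flag antibacterial strains, whose inhibitor status stays open. For the rest, a clear zone at 6 is sufficient, and a zone only at 60 earns the same follow-up. I'll test their methanol extracts for inhibition of nitrocefin hydrolysis by cell-free enzyme, alongside a methanol blank that must not inhibit.

I'll log medium and age too, since even S. pratensis is negative on some agars and in old cultures. I will set a strain aside only after three blank plates, with those growth conditions written beside its name.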